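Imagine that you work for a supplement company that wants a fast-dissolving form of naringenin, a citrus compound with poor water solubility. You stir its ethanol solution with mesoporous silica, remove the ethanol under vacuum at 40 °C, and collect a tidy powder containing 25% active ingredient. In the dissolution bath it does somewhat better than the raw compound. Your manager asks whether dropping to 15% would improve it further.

It might, but you would pay in bulk, so try raising the evaporation temperature first. Fenofibrate is our guide here. Loaded at 40 °C under vacuum, it tends to retain crystals and releases markedly more slowly than when loaded at the atmospheric boil. Swapping solvents generally does less. We think a cool solution saturates too soon, whereas a hot one keeps the molecules dissolved as they move into the pores.

Could you just turn up the bath? No, because pressure decides where a liquid boils. You must leave the vacuum off. Having confirmed that your compound survives the heat, vent the apparatus, spin at about 50 rpm and boil the ethanol away at 78 °C. When the visible liquid has gone, dry below 10 mbar for thirty minutes and test for leftover solvent.

Now, support for this comes from a single drug on a single silica, so naringenin needs its own check. Prepare hot and cool powders at 25%, look for crystals by calorimetry and X-ray diffraction, and follow non-sink dissolution for two hours. Never skip that last measurement, because two almost amorphous powders can release very differently. Then choose your loading.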